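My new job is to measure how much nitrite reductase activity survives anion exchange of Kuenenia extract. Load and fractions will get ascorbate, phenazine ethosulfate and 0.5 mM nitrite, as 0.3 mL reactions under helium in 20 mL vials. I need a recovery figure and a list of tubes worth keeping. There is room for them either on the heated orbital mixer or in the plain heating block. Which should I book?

The mixer appeals because I have a gaseous product to get rid of. But that is an argument about one step, and I will be measuring the whole reaction. Accelerating a step that already keeps up gains almost nothing, and the means of accelerating it may cost something elsewhere.

Dilute extract turns over around 1 µM nitrite a minute, and many fractions will be slower. With liquid only a millimeter deep, NO ought to reach the headspace quickly enough by itself. As for the cost, Kuenenia assays have given less activity with shaking than without. I have only slight evidence to go on, with no explanation and no magnitude.

Would the loss cancel in a recovery ratio? I can't assume that crude extract and fractions suffer equally, and a fraction pushed below detection counts as zero. Anion exchange may return only 30% or less anyway. I could end up blaming the column for an assay loss and pouring away useful tubes.

I'll book the plain block. The large vials stay, since headspace helps in its own right. Fractions go in at one-sixth of the volume and the load at 20–40 µg/mL, and everything sits still under foil at 30 °C, including enzyme-free blanks. I'll take samples across four hours and sum activities from the linear slopes. I won't switch to the mixer without a side-by-side run in its favour.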